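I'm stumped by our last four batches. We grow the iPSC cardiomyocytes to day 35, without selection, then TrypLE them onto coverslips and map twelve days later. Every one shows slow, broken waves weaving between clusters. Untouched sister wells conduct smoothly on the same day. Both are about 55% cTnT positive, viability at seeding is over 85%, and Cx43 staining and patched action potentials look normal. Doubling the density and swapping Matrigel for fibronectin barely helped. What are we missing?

My best bet is that you are replating too late. In unselected cultures, myocytes can lose much of their ability to rebuild a connected sheet at around day 20, for reasons that are still unclear. They settle into islands, and the 45% non-myocytes fill the gaps. Your sister wells have the same cells but keep their original connected network, and neither patching nor Cx43 staining tests that continuity.

I would address these in order:

1. Older myocytes rebuild sheets poorly. Replate at day 12 to 18, once coordinated beating appears, at roughly 200,000 to 250,000 cells/cm² with 10 µM Y-27632 for 24 hours, then age them on the coverslips until day 47. The cutoff may vary by line, so day 15 leaves a useful margin.
2. Non-myocytes spread between the myocytes. Give four days of glucose-free RPMI with 4 mM lactate from about day 12, allow two days of recovery, then replate by day 18, aiming for over 85% cTnT. Selecting on the final coverslip would leave holes.
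3. TrypLE alone leaves aggregates. For late harvests, pretreat with about 200 U/mL collagenase II for 30 to 60 minutes at 37°C, follow with 5 to 10 minutes of TrypLE, and pass through a 100 µm strainer.

To tell these apart, photograph the suspension and then the coverslips on days 1, 3 and 7. Clumps at seeding implicate digestion, while islands that form later could reflect age, cell sorting or overgrowth. You can also stain an already mapped coverslip for cTnT and vimentin and tile it at low magnification. I would expect the waves to slow at thin myocyte bridges and detour around cTnT-negative patches.

Next batch, compare early replating with and without selection against your current method, mapping all on day 47 at both 60 and 100 bpm, since breaks may appear only at the faster rate. If you must harvest at day 35, combine collagenase with magnetic depletion of non-myocytes, as better digestion alone may not restore conduction. Meanwhile, your untouched wells already give usable maps, so use them for anything that doesn't require a coverslip.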